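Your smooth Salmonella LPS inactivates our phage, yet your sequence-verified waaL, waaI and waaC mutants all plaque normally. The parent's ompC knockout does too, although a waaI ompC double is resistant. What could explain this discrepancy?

The likeliest explanation is that the phage uses LPS on smooth cells and OmpC on rough ones. All three waa mutants lack O-antigen, which can uncover OmpC and open a route unavailable in the parent. The ompC knockout still offers smooth LPS, and only the double loses both routes. Infection of the parent could therefore strictly require LPS, however well those mutants plaque.

That leaves open which part of the LPS matters, so alter the core while keeping O-antigen. In Typhimurium, the most useful next strain is a waaB deletion, which removes the branch galactose. Check on a silver-stained gel that its ladder matches the parent's. Resistance reversed by complementation would show that the smooth route needs that sugar, while sensitivity excludes only that requirement. A waaL ompC double also helps. Sensitivity would point to the outer core, but resistance wouldn't prove O-antigen is the receptor, since a core-binding phage may still need OmpC on rough cells.

For a quicker indication, incubate about 100,000 PFU with 1, 10 and 100 µg/mL of parent, waaL, waaI or waaC LPS for 30 to 60 minutes at 37 °C, then dilute and titre against a buffer control. The waaI LPS can retain the branch galactose, so use waaC as the expected negative. Sonicate rough preparations first, since aggregation can give a false negative.

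The main alternative is a stock containing two phages, one for each receptor. That's unlikely if smooth LPS removes nearly all the titre, but worth checking if inactivation plateaus. Purify a few plaques from both the waaI and ompC lawns and cross-plate them. A true dual-receptor phage will still grow on both, while a mixture will separate, in which case you should repeat the panel with each purified phage.

Less likely, the double is resistant through a secondary mutation or an envelope stress response, especially if it looks mucoid. Complement it with waaI and ompC separately. Either should restore plaques, and if one doesn't, check expression and rebuild the strain.

Rescue by each gene alone would make a convincing case for two routes. Measure adsorption on every strain too, comparing truncations with waaL, since mutants that plaque may bind poorly and the resistant double may still bind.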